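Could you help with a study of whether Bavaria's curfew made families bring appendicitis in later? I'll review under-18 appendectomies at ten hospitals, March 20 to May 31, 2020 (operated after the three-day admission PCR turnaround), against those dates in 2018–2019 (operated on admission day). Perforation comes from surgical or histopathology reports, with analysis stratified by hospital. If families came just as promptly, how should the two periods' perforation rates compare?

Suppose the study finds more perforations in 2020, consistently across hospitals, and wrongly blames families for arriving late. Matching calendar dates and stratifying by hospital would not expose the error if it arose from something that changed at every site. Surgical and histopathology reports describe the appendix at operation, so they reflect both the time spent at home and the time spent on the ward. In 2020, the ward time includes three extra days awaiting PCR results.

A wait of several hours under antibiotics would probably matter little. However, perforation commonly develops within roughly one to three days of symptom onset, so another 72 hours spans much of the risk period and probably exceeds any delay caused by the curfew. Antibiotics would prevent some progression, but are unlikely to prevent it all, especially with an obstructing appendicolith. Furthermore, any mild cases that settled during the wait and went home without surgery would leave the denominator, raising the perforated fraction further. Because the wait coincides with the curfew period, adjustment cannot separate their effects.

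The 2020 perforation rate should therefore be higher even if families came just as promptly, by an amount that depends on treatment during the wait. That excess would not demonstrate late presentation. The better comparison is recorded time from symptom onset to first presentation, supported by evidence of perforation on admission imaging, among all children diagnosed with appendicitis, including those managed without surgery.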